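A supporting ingredient present in excess can change the action of another substance while having no visible effect of its own. Testing it separately therefore cannot clear it.

Bacterial growth in mildly acidic broth provides an example. Cells may grow normally with strong phosphate buffer, and tolerate an organic acid, yet grow poorly when given both, possibly because of the combined ionic strength. The acid is then judged too harshly, and only testing it with less buffer reveals the mistake.

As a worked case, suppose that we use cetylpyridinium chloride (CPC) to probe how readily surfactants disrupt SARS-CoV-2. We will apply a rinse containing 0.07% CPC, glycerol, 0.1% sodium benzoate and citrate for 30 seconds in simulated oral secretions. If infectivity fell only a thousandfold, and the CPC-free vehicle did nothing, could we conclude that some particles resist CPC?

The vehicle control has the same blind spot as a tube of phosphate alone. CPC stands where the acid stood, and benzoate, over three times as abundant in moles, stands where the buffer did. This interaction runs the other way, however. Benzoate weakens CPC, probably by shifting it into micelles, so survival owed to the preservative would be mistaken for viral toughness.

The conclusion would be unsafe, since a finished rinse can greatly understate its active. Under these conditions, expect CPC alone to leave at least about a hundred times less virus. Test pure 0.07% CPC, then add back 0.1% benzoate, at the rinse's pH and with identical soil load and timing. If survivors disappear with pure CPC and return with benzoate, attribute them to the formulation.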